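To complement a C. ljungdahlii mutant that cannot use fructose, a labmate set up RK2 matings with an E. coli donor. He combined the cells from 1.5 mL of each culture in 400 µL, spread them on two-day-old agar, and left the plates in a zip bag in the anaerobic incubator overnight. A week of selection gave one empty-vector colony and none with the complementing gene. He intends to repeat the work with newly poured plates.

Dry the mating plates first, unsealed and inverted at 37 °C for one to two days, and then make them anaerobic. New plates and a bag keep the mixture wet, which lowers transfer, probably by weakening cell contact. Because transconjugants are rare, he should also scale up to about 40 mL of each early exponential culture, concentrated into roughly 100 µL in total. He should spread that and let it dry completely, unbagged, during 12–20 hours of anaerobic mating. The gain may vary between laboratories, and a fresh plate run alongside will indicate his.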